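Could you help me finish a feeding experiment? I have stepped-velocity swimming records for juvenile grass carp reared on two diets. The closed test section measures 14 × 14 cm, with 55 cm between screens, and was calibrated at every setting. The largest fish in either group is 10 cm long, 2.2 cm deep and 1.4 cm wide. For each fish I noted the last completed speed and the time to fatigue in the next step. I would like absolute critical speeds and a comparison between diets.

Your records are suitable for the ordinary calculation. The thing to rule out first is confinement. When a fish occupies close to a tenth of the flow area, its critical speed can fall by roughly a quarter, despite ample tail clearance, and correcting afterwards leaves most of the error. Sections should therefore keep that share below 5%, and near 2% for absolute values.

Your largest carp presents π × 2.2 × 1.4 / 4 = 2.4 cm² in a 196 cm² section, or about 1.2%. It also has 5.5 body lengths in which to burst and recover, above the minimum of four. You can proceed as follows.

1. Calculate each critical speed as U + (t/Δt) × ΔU. Here U is the last completed speed, t is the time swum in the final step, Δt is the step duration and ΔU is the increment.
2. Express the results in both cm/s and body lengths per second.
3. Compare diets, accounting for body length and rearing tank.
4. Report means and confidence intervals, together with the temperature, protocol and section dimensions.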